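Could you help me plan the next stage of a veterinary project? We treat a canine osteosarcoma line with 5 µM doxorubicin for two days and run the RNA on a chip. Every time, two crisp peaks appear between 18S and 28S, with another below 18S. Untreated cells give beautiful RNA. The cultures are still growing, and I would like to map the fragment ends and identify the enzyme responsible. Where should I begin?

Begin with a Mycoplasma PCR on those very cultures, and hold off on mapping. Uninfected cells usually respond to chemotherapy with a broad spread of fragments, whereas infected ones can give a few crisp peaks. Repeating the experiment from one stock repeats any infection, and infected cells can yield beautiful RNA until treated. The evidence for this effect is narrow and may not extend to dog cells, so check it as follows.

1. Until the PCR is back, record the peaks as possibly due to contamination. Their shape cannot settle the matter, because apoptosis and antiviral responses also make discrete fragments.

2. If it is positive, obtain clean cells, or cure yours and retest, then treat again. If the peaks give way to a smear, infection is implicated. Mapping is worthwhile only if clean cells show them.

3. Try 1–10 µM doxorubicin for 24–72 hours, extracting untreated cells in the same batch. A smear that grows with exposure beside intact controls is unlikely to be handling damage.

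4. For each trace, divide all abnormal area, smear included, by the sum of the 28S and 18S areas. Keep the boundaries constant and normalize to the matched control. This RNA disruption index may differ from published values, which come from a proprietary algorithm.

5. Favour doses that leave over about 5 ng/µL of RNA. List any samples too degraded to score, or you will understate the effect.

6. Probe northern blots for each end of 28S. Bacterial rRNAs, near 1.5 and 2.9 kilobases, can pass for fragments, although even a canine fragment could owe its presence to infection.

7. Verify killing through counts below pretreatment numbers, no regrowth after washout and a larger sub-G1 fraction. A low index does not prove survival.

If clean cells show disruption and die, report that association. It occurs under many stresses and does not identify an enzyme.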